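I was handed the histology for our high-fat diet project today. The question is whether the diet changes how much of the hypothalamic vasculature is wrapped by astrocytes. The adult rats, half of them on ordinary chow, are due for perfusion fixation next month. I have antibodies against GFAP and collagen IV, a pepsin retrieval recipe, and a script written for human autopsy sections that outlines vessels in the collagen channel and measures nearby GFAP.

My first concern is what the script will count as a vessel. In perfusion-fixed rat brain, thickly GFAP-wrapped stretches often stain faintly or not at all for collagen IV, pepsin or no pepsin. I would lose my best-covered segments and read too low, even in the chow group. Nor can I assume that both diets would lose equally.

So I need a separate vessel label, chosen before the perfusions. Going by limited mouse evidence, tomato lectin could miss over a third of vessel area, and fluorescent gelatin could shrink the GFAP signal itself. I will pilot a cold-perfused fluorescent dextran–acrylamide cast, checking that it survives processing, runs through dense GFAP sleeves, and leaves GFAP comparable to conventionally fixed tissue.

I will build surfaces from that channel alone, since filling holes with GFAP would put my outcome into my denominator. Each rat's coverage will be 100 × surface within a fixed distance of GFAP / total surface. The collagen problem is documented only qualitatively, so I will rerun on collagen-positive segments to see how much it matters here.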